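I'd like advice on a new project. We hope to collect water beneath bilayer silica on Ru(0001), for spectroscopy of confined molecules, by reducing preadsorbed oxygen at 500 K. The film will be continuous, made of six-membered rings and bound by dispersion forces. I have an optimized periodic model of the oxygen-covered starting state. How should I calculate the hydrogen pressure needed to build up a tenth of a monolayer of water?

Your model tells you where the cover begins, but no chemical bond keeps it there once the layer underneath changes. In any system like that, you have to assume something about sideways motion. That assumption can raise some barriers and lower others, probably by moving openings toward or away from the reaction path. A quantity set by two competing steps is especially exposed.

Your water coverage is a balance between formation and escape. Pinning silica laterally adds about 0.7 eV to the OH + H barrier, yet lets water out many orders of magnitude faster. A sliding model could thus promise a reservoir that never fills, while a pinned one could make you abandon a workable experiment.

Calculate both. From your starting structure, make one series with all film coordinates free and another with x and y fixed for every film atom. Leave z free so that the silica can lift over the water. Within each, run nudged elastic bands for hydrogen entry, the surface reactions and water escape through each layer, at the coverage appropriate to the step.

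Convert the free energy barriers to rate constants and solve each series separately over your accessible pressures. Estimate water coverage as formation rate per site divided by the escape constant. Use the two resulting pressures as rough limits for your search, and count on trapping only where both series predict it.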